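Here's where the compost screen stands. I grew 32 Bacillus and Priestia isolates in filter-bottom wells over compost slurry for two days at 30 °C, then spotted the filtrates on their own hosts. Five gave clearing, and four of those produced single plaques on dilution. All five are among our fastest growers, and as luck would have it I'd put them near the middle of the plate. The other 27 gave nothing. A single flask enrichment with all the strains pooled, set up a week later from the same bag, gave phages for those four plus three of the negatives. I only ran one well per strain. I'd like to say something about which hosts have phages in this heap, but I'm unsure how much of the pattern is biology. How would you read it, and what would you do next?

I'd read this as evidence of phages for at least seven of your 32 isolates, with the rest unresolved. The flask suggests that the wells missed at least three, although pooling and a week's storage also changed the conditions.

Growth rate and position are confounded. Fast growers amplify phage better, while outer wells dry faster, so either could explain the pattern. Under a loose lid, wells can lose liquid and yield less phage even while touching the slurry. The fifth clearing may be a bacteriocin or lipopeptide, since it gave no plaques.

Next I would do the following:

1. Spot dilutions of your existing filtrates and purified phages on all 32 strains, which is the quickest way to find missed hosts.
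2. Repeat with three wells per strain, randomised across plates, in a humid box with medium in the outer wells. Seal every well with adhesive PCR film, shake gently, and check volumes at harvest. Start slow growers earlier so that all go in at log phase, and add 1 mM each of calcium and magnesium.
3. Include each strain without compost to reveal its own prophages and inhibitors, and to check that it grows under the film.
4. On a separate plate, put one host in both edge and centre wells over slurry spiked with its phage to test position directly. If you used only a lid before, seal half of this plate to test that too.
5. Enrich remaining negatives individually in shaken flasks, using compost from several parts of the heap.

For now, report that "phages infecting seven of 32 isolates were recovered from enrichments of one compost sample", and call the others "not detected".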